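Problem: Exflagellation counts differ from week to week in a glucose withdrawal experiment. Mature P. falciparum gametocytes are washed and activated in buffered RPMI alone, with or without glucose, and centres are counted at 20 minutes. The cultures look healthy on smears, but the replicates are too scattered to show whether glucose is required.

Exflagellation is erratic without serum, however much glucose is present. Add 0.1% human serum (10 µL per 10 mL) to both arms, during washing as well as activation. It brings in about 5 µM glucose against a half-maximal requirement near 100 µM, so expect full activity with added glucose and none without. Avoid the customary 10%, whose roughly 500 µM glucose masks the requirement. Because the evidence covers one strain in Albumax-free medium, confirm the level by titrating your serum in both arms across at least three independent cultures.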